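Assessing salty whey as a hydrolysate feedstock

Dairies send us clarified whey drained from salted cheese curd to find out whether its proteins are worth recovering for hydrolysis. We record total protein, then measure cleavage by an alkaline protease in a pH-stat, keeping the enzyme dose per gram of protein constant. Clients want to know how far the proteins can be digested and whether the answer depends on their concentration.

Compare desalted and untreated whey before running a full concentration series. In a series made with water alone, salt rises and falls with protein, and even the weakest sample has the original amount of salt per unit of enzyme. It therefore cannot be assumed to show uninhibited digestion. With Alcalase and citrated bovine plasma, small solutes can hide about a third of the attainable hydrolysis even in dilute mixtures. That figure is not established for whey, so test it as follows.

1. Split the sample and refrigerate one portion as received. It provides the control.
2. Dialyse the other portion cold against distilled water. Choose a cutoff near 3.5 kDa, because the 14 kDa tubing suitable for plasma could lose smaller whey proteins.
3. Keep replacing the water until its conductivity stays close to 1 µS/cm. A rising reading means that ions are still leaving the sample.
4. Mix the bag contents and repeat the protein assay. Work out dilutions and protease doses from this value, because the original one is now out of date.
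5. Hydrolyse each portion at the lowest and highest intended concentrations. Including the lowest reveals suppression that dilution has failed to relieve.
6. Convert titrant use to percentage hydrolysis with 100VN/(mαh), where V is base volume in mL, N its normality and m protein mass in grams. Take h, the peptide bond content in meq/g, for whey, and α, the amino group dissociation, for your pH and temperature.
7. Examine the gap and the slopes. The gap is the effect of dialysis, and a slope found only in untreated whey should not be reported as a protein effect. Measure free amino groups too, since titration can mislead.

Do not name a responsible compound without adding it back to dialysed whey. Clients who will digest whey as received need the untreated figures. Isolates that are already desalted probably need no dialysis.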